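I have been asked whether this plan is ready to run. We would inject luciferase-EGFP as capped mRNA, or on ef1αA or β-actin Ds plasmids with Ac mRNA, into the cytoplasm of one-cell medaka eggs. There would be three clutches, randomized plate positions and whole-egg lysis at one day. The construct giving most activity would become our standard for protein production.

The replication looks fine. What bothers me is that three different things get one way of being tested. Each has its own best conditions, so I could end up measuring how well each fits our habit. I remember that real and simulated grid cells trade places in an analysis of their activity patterns when the rule for picking time points changes.

Our habit is the cytoplasm. It makes sense when the embryo is the target, but we are grinding up the yolk as well. This plan will give a near tie, and we could settle for under a third of the available activity.

I couldn't deduce the winner from that argument, but it is known for medaka: ef1αA in yolk gives about 3.5 times its cytoplasmic yield, while mRNA gains far less and β-actin gains nothing. So the plan isn't ready. I'll add yolk groups for all three, with a quarter more eggs because survival is lower. Injections will be 2–4 nL, with plasmids at 10 ng/µL and Ac mRNA at 100 ng/µL. I'll rank by lysate activity, expecting to adopt ef1αA in yolk.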